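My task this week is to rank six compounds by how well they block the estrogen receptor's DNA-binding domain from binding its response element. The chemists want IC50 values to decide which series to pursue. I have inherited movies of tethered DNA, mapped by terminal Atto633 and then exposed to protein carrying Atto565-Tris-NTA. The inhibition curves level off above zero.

Normally I would subtract off-DNA background and fit, but that leaves any binding to the mapping dye, making inhibition look incomplete and possibly distorting the ranking. These labels reportedly associate, although the magnitude is unknown. Photobleaching would not detach anything.

I need templates with a single restriction site about six bases from the primer's dye. I will record positions, digest away the label, wash, realign, and exclude uncut molecules before adding protein and compound. First I will test cut against uncut mutant DNA with labeled protein and free label. If they differ, I will repeat the titrations on cut templates.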